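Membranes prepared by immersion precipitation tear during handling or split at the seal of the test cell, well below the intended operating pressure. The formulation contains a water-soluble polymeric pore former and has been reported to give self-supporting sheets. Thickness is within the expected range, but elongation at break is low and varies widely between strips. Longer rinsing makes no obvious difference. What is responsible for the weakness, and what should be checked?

The most likely cause is macrovoids, the large cavities that form during rapid precipitation. They leave little solid material to carry load and start tears at random, which explains normal thickness with low, scattered elongation. Residual pore former is unlikely to be responsible, since extra rinsing changes nothing.

Start by comparing wet, never-dried strips with strips handled as usual, using at least five of each cut with a fresh blade. Then fracture a piece in liquid nitrogen and examine the cross section, preferably by SEM. Work through the causes in this order.

1. If cavities span most of the thickness, raise the base polymer by 2 to 3 percentage points or add 10 to 30% solvent to the bath to slow demixing. Either can change flux and rejection, so recheck both.
2. If only dried strips are brittle, drying is responsible. Store sheets wet, or soak them in 20 to 30% glycerol before drying.
3. If the structure is grainy or poorly connected, suspect too much pore former or a base polymer of low molecular weight. Compare both grades with the published ones, since the same name can cover very different chain lengths. Cast with half the pore former, and try a fresh or higher molecular weight base polymer, especially if the dope seems thin.
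4. If tears start at bubbles or specks visible against a light, improve dope preparation. Dry the ingredients, dissolve them completely, filter, and degas overnight in a sealed vessel. Cloudy dope should be remade.

Check the cell as well, although it cannot explain the poor tensile results. A split following the O-ring suggests pinching or an unsupported edge, so seat the membrane on a flush porous support with a nonwoven underneath and tighten evenly.

For the next batch, I would raise the polymer content, degas thoroughly and keep the sheets wet. If they remain fragile, casting directly onto polyester nonwoven is the most dependable fallback.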